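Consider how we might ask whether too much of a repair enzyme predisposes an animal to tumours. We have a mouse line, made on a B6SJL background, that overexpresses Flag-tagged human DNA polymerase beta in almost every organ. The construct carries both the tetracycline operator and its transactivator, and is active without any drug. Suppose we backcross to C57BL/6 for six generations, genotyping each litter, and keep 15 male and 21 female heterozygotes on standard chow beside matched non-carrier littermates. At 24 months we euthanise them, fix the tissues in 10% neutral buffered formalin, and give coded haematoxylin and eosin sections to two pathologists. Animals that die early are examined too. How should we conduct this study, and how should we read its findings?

We should proceed as planned, comparing carriers with their littermates organ by organ and reading a clear excess of tumours as predisposition in this overexpressing line. We confirm expression by blotting, house the genotypes together, sample the same organs from every animal, and have the pathologists reconcile diagnoses before decoding. We record hyperplasia, benign tumours and malignancies separately, stratify by sex, and account for age at death, since animals dying early have had less time to develop lesions.

We might wonder about the SJL ancestry, because that strain is prone to lymphoma. After six backcrosses, however, only roughly 1% of the unlinked genome remains SJL, and littermates inherit it equally on average. Apart from the segment beside the transgene, it cannot favour either group, so it is an unlikely explanation for an excess.

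Two-year-old C57BL/6 mice commonly have tumours, so the littermates set our baseline. With 36 per group, we can reasonably detect a rise from about 20% to 50%. Similar incidences would argue against a strong predisposition while leaving a modest one possible.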